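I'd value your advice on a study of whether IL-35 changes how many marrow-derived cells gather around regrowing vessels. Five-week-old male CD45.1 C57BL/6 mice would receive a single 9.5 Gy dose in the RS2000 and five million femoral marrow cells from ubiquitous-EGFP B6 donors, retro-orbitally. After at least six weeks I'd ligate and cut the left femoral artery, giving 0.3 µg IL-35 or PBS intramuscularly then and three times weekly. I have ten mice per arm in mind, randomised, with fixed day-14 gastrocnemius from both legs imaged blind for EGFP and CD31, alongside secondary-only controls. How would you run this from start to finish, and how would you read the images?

I start with what the radiation does besides clearing marrow. It also damages endothelium and satellite cells in growing legs, so repair may be slower. Both arms share that injury, which limits generalisation without spoiling the comparison. The needle and the protein's carrier can recruit leukocytes too, but matched injections and low-endotoxin IL-35 should keep that small beside arterial ligation.

Next I wonder what else will look green. Necrotic muscle autofluoresces, especially after aldehyde fixation, while soluble EGFP leaks from unfixed sections and dims in processing solvents. Fixing before freezing preserves it. Secondary-only sections still contain EGFP, so I'd add EGFP-negative ischaemic muscle to set that threshold.

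CD31 also labels platelets and some leukocytes, and a green macrophage hugging a capillary can resemble donor endothelium. That would matter for claiming incorporation, but much less for counting nucleated cells beside vessels.

I'd therefore go ahead. I'd confirm the dose calibration, give marrow within 24 hours, and provide supportive care. At six weeks I'd check for roughly 90% donor blood myeloid cells using CD45.2 and EGFP, then randomise, ligate at a consistent site with analgesia, and inject equal volumes away from the sampling region. On day 14 I'd flush out blood, fix both muscles in paraformaldehyde for a few hours, cryoprotect in sucrose and freeze. I'd stain for CD31 with a far-red secondary, plus DAPI, and collect systematically placed confocal stacks, avoiding needle tracks. For each mouse I'd count nucleated EGFP cells within a preset distance, say 10 µm, of CD31 vessels, reporting them per vessel alongside capillary density and total EGFP cells, with the opposite leg as baseline. More cells per vessel, beyond what general infiltration and vessel density predict, would indicate preferential perivascular accumulation, without showing that those cells became endothelium.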